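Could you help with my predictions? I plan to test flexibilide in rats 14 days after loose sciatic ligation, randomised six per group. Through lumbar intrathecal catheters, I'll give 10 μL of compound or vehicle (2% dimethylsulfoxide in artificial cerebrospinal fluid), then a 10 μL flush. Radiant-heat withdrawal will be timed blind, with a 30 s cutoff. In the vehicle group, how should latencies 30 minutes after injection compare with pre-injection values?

The main thing to consider is whether your vehicle is active in its own right. Dimethylsulfoxide can depress nerve conduction and alter nociception, and you are placing it next to the cord. However, 10 μL of a 2% solution contains only 0.2 μL of solvent. The flush and the surrounding cerebrospinal fluid should quickly dilute it well below 1%, with further clearance over 30 minutes. Appreciable conduction block generally needs sustained exposure to several percent or more. To change your prediction, the solvent would have to shift latency by several seconds, which is unlikely at this dose. Any small effect would also be present in the flexibilide group, provided the solvent concentration is matched.

The injection itself could also disturb the reading, through handling stress or a brief rise in spinal fluid pressure. A total of 20 μL is routine for an adult rat, though, and with slow delivery through an implanted catheter in habituated animals, these effects should have largely settled by 30 minutes. Meanwhile, the hypersensitivity from ligation is well established at day 14 and changes over days, so it will not resolve during the session.

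I would predict that vehicle latencies at 30 minutes will be essentially the same as their pre-injection values, with scatter of roughly a second or two and no consistent direction. The ligated paw should remain hypersensitive, withdrawing sooner than an uninjured paw and well before the 30 s cutoff.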